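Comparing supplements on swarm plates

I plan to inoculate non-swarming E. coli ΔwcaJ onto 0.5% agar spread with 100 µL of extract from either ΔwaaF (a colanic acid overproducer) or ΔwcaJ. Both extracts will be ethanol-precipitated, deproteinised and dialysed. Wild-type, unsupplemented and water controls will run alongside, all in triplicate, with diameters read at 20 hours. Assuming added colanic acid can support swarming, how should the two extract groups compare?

Let's list what the two extract plates share. Both get the same mutant, the same 100 µL of liquid and the same spreading, so the help that comes from simply wetting the agar should cancel, and the water control shows us its size. Both extracts are dialysed, which removes most salts, sugars and residual ethanol, and both are deproteinised.

Now we ask what might not cancel. Lipopolysaccharide can survive ethanol precipitation, and its aggregates stay inside dialysis tubing. The ΔwaaF strain makes a truncated form and has a leakier outer membrane, so it may shed more than ΔwcaJ does. Our comparison extract is therefore an imperfect blank, and an amphiphile could help a colony spread.

How much would that have to do? To erase the expected difference, the ΔwcaJ extract would need enough contaminant to rescue swarming about as well as a preparation rich in colanic acid. That seems unlikely, since the test cells already make that same lipopolysaccharide and still cannot swarm. Extra material from ΔwaaF would more plausibly add a little to the expected difference. Deep-rough lipopolysaccharide is poorly soluble and has little sugar to hold water, whereas the overproduced colanic acid is abundant and strongly hydrated. We can compare the ΔwcaJ extract with water to gauge general carryover, though that cannot exclude something peculiar to ΔwaaF.

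So, given that added colanic acid supports swarming, we expect clearly larger diameters at 20 hours with the ΔwaaF extract. The ΔwcaJ extract should sit near the water control, at or slightly above the unsupplemented mutant. Rescue may well fall short of wild type, because a single coating is not the same as continuous production by the cells. We should prepare both extracts from equivalent amounts of culture and run the comparison as planned.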